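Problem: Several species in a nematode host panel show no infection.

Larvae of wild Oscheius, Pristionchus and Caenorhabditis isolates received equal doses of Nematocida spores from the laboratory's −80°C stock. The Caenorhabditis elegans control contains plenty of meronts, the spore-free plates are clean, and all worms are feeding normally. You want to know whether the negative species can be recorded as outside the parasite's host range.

Frozen spores can fail in a weakly susceptible species and still infect a permissive one. A well-infected control therefore cannot validate these negatives.

Action: Keep any positives, and repeat all negatives with never-frozen spores. Establish a live infected culture and time the test larvae for the day of harvest. Purify, filter out worms and eggs, count, and plate on that day. Use the original strains, dose and controls, adding a second strain per species and a higher dose. Score at about 72 hours at 23°C, and again at 120 hours if negative. Simply adding more thawed spores is not known to solve the problem.

Interpretation: Record species infected only by fresh spores as weakly susceptible. Otherwise, write "no infection detected" and give the spores' age and history. With none infected among n animals, the 95% upper bound is about 3/n, for that inoculum alone.

Prevention: The storage effect is poorly documented, and its speed is unknown. Before trusting frozen stock in a survey, compare one preparation fresh and after storage, with identical doses and strains. Include the least susceptible known host, and keep it as your sensitivity control.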